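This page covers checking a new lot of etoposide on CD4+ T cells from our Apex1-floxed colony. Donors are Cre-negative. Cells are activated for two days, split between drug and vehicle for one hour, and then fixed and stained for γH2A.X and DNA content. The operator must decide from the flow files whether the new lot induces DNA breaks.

1. Confirm the genotype. Deleting Apex1 can dim proliferating T cells despite accumulating lesions, though reports conflict and anyone using deleted cells should check. These donors lack Cre, so Apex1 is intact and the standard interpretation applies.
2. Gate intact singlets and match DNA content, because replication contributes background staining.
3. Divide the drug-treated median by the vehicle median for each donor, because activated cells are already bright.
4. Accept a reproducible ratio above one as evidence of induced breaks, because etoposide prevents topoisomerase II from resealing cut DNA.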